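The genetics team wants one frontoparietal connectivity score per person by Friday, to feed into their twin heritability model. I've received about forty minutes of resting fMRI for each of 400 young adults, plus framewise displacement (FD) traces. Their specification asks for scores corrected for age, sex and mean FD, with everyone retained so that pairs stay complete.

Whatever motion I leave in these scores goes straight into their estimate. If identical twins share a style of moving, it could pass for inherited connectivity. Mean FD would miss much of that, because burstiness, rhythm and persistence vary among people with the same average.

I'll therefore summarize every trace by its level, spread, skewness, log peak, gamma shape and log scale, wavelet frequency balance and Hurst indices. After averaging each person's runs and standardizing the columns, I'll extract principal components and regress the first five out of connectivity alongside age and sex.

The deciding check is whether the motion features still predict those residuals. I'll use partial least squares, permuting whole pairs within zygosity, and keep adding components while they do. Even a small component could matter. I should also confirm that loadings agree between two halves of the families, and look at twin resemblance in the components themselves.

I'll send both the requested scores and mine. Fuller adjustment might strip out real inherited variance, so a drop in heritability wouldn't prove artifact.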